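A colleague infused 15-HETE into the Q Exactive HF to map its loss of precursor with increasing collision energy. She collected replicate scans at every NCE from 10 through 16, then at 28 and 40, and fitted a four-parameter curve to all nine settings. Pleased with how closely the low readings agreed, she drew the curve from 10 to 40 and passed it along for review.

Compare replicates at NCE 10, 18 and 20 before using this curve. HF spectra of lipid mediators commonly plateau below roughly 18, so her seven low settings probably count as one. Three effective energies cannot determine four parameters.

If change begins between 18 and 20, she should add 22, 24, 26 and 32. If it begins earlier or later, that cluster should move accordingly. One low point is enough to document the plateau. She should then refit without the points below its edge and draw the curve only above it.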